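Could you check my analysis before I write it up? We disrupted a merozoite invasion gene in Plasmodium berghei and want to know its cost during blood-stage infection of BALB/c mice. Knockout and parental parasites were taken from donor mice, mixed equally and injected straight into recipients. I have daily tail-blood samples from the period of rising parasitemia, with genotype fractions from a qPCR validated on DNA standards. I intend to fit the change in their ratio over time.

Your parasites went directly from mouse to mouse, so no culture supplement shaped their competition. In cultured P. falciparum, AlbuMAX can conceal an invasion defect that is costly in human serum, which is why those assays need both media. That concern doesn't apply here, and your analysis can proceed. For each mouse, regress ln[p/(1−p)] on days, using quantifiable knockout fractions p. Negate the slope to obtain the daily cost, then report the mean and its uncertainty across animals as the cost in this host.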